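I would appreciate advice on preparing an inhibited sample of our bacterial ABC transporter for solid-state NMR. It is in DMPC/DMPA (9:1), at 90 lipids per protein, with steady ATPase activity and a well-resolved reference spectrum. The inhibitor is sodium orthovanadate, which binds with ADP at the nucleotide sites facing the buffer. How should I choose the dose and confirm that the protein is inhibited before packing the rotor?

Inhibition in liposomes depends on how much compound can reach its site. When a hydrophobic inhibitor must travel through the bilayer, DMPC/DMPA can mask its effect, possibly by limiting penetration, and a parallel titration in native-like lipids is worthwhile. Vanadate, however, is water-soluble and reaches your nucleotide sites straight from the buffer. Keep your present lipids and run an ordinary dose-response experiment.

Preincubate aliquots with MgATP and vanadate, covering low micromolar to a few millimolar concentrations. ATP is needed because vanadate traps ADP after hydrolysis. Hold time and temperature constant, and include a vanadate-free control and protein-free blanks. Measure initial ATPase rates, subtract the blanks, and express each as a fraction of the control.

Choose a concentration on the plateau of maximal inhibition. When scaling up, keep both vanadate and nucleotide in excess over the binding sites, because the NMR preparation contains much more protein. Assay a small portion to confirm inhibition, pack the rotor, and compare the spectrum with your existing reference under matching conditions.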